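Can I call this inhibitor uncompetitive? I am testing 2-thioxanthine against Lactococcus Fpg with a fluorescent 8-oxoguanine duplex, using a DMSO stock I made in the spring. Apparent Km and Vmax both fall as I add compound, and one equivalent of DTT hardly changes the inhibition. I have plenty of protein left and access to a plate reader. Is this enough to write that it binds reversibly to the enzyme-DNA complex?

Irreversible oxidation of Fpg's zinc finger can look uncompetitive and persist in equimolar DTT. The oxidant is a disulfide that 2-thioxanthine forms in DMSO, and thiols at that ratio may slow it only twofold or less.

First get LC-MS on your spring stock and compare it with fresh, DMSO-free reduced compound, which should be inactive at a few hundred micromolar.

Then watch the zinc leave. Use 5 µM Fpg and 100 µM PAR, or 4-(2-pyridylazo)resorcinol, in EDTA-free buffer at pH 7.5. Add compound from your inhibitory range upward and read 500 nm for an hour. Include solvent, enzyme-free and xanthine controls, plus zinc standards with and without compound. Fit zinc per enzyme to A(1 − exp(−kt)), comparing no reductant, one equivalent of DTT and five equivalents of TCEP.

Release approaching one zinc, blocked by TCEP and tracking activity loss, points to oxidation. Verify that by non-reducing mass spectrometry. Claim reversible, non-covalent binding only if zinc stays put while a known ejector releases it, dilution restores activity, and the protein's mass is unchanged.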